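A chromatin biologist would naturally assume that abundant H3.3, a DNA-packaging protein, marks rapid replacement of that packaging. At some edges of repressed regions in fly cells, however, it is abundant where replacement is comparatively slow, possibly because it is preferentially deposited and then left alone.

Likewise, normal proportions of cells in each cell-cycle phase suggest normal cycling. Yet inhibiting the enzyme p97 appears to stall all phases together, preserving the proportions while cells hardly move. My note on both is that occupancy doesn't give speed.

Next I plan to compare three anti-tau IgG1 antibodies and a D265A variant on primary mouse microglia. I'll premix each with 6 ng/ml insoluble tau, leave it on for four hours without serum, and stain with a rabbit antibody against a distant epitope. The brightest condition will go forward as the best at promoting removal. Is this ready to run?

This also takes occupancy for speed, although anything that stays longer builds up. Tau remains in a cell until digested, much as a histone remains until replaced or a cell until its phase ends. D265A prevents Fcγ receptor binding, and its complexes apparently enter but are poorly degraded, so I could end up promoting my worst clearer.

The scoring must change. Here Fc-competent IgG1 can give 0.3–0.7 of control staining, against about 2 for an effectorless variant. I'll add matched isotypes, measure tau spot area per viable cell, and rank by lowering across doses and three preparations. Each hit gets a repeat with anti-CD16/CD32, up to about 3 µg/ml from 1.5 hours beforehand, which should make tau rebound.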